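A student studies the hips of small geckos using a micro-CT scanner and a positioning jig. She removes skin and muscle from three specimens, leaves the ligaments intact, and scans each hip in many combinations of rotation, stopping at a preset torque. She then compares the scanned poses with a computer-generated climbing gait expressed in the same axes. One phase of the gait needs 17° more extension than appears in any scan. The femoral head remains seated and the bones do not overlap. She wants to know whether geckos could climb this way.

Question 1. Do the scans rule out the gait?

No. They locate the bones precisely, but show only where three hips stopped under a chosen load. Even without bias, another individual exceeds the maximum of n specimens with probability 1/(n + 1), here one in four. Normal locomotion can pass cadaver limits by a couple of tens of degrees, though the evidence is sparse and sets no tolerance for geckos.

Question 2. How should she put the excess in context?

She should list each hip's endpoints with the other two rotations, then inspect scan coverage and torque near the disputed pose. The gap between its rotation matrix A and the nearest scanned matrix B is arccos((trace(AᵀB) − 1)/2). She should compare this with how far each hip exceeds the remaining two. That comparison cannot detect a torque setting that was too gentle for all three.

Question 3. What would best decide the matter?

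She needs bone poses from living geckos over whole climbing strides, ideally from biplanar X-ray video. Until then, an excess comparable to specimen variation leaves the gait neither excluded nor confirmed.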